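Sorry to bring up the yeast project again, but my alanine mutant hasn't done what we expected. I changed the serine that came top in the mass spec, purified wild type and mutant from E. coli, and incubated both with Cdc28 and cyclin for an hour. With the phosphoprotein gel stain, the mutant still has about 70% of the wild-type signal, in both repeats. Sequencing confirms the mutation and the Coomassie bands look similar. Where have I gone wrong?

You probably haven't gone wrong. Most likely Cdc28 phosphorylates several sites on your protein and you've removed one. The top mass spec hit is often just the peptide that ionises or is identified best, while other sites can be missed entirely. Your serine may well be real, although 70% doesn't mean it carries exactly 30% of the phosphate.

The hour's incubation could also be hiding a bigger effect, because slower sites catch up once a preferred site is full. The other possibility is background, since phosphoprotein stains bind unphosphorylated protein weakly, and phosphorylated cyclin could be running near your band.

One experiment should separate these. Sample wild type and mutant at 0, 5, 15, 30 and 60 minutes, alongside each protein without ATP and a lane of kinase plus ATP without substrate. Subtract the background and normalise to Coomassie. A strong no-ATP band usually means staining background, so load less and destain longer. If it persists, check the untreated protein by mass spec, since E. coli's own kinases can phosphorylate a recombinant protein. A larger gap at early times means your serine is a preferred site, and you should use shorter reactions or less kinase. A steady 70% points to other sites contributing throughout. If you can, also run the samples on a Phos-tag gel, starting with 25 to 50 µM reagent, where multiple sites usually give a ladder.

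Meanwhile, mark every serine or threonine followed by proline, especially those in disordered regions with lysine or arginine three residues after the site. If there are only a handful, order a gene with all of them changed to alanine, then restore them individually. Gaining a signal over a blank is much easier to see than losing 30%.

If that mutant still labels, or there are too many candidates, send the phosphorylated protein for mapping with a second protease such as chymotrypsin or Glu-C. The basic residues around Cdk sites often make tryptic peptides too short to detect. Include untreated protein from the same prep, and credit Cdc28 only with sites that appear or increase. I'd hold off judging any yeast phenotype from the single mutant, since Cdc28 sites often act redundantly.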